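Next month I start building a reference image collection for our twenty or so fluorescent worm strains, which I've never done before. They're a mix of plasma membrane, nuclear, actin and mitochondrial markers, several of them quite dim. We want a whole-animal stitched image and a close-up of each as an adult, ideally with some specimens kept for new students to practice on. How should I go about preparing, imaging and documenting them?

I'd make the reference images from live, anesthetized young adults and treat the practice specimens as a separate job, because fixation can weaken or distort some markers. Work through three or four strains per session, starting with a bright one.

Keep the worms well fed at 20°C for two generations, and pick L4s the day before imaging. Mount about ten on a 3% agarose pad in 5 to 10 mM levamisole under a number 1.5 coverslip, and finish within 30 minutes. Avoid azide, which damages mitochondria. If worms twitch enough to spoil the stitching, try 10% agarose with 0.1 µm polystyrene beads.

Take the close-up first, before anything bleaches, using a 60x confocal objective and roughly 0.3 to 0.5 µm steps on the side nearest the coverslip. Then tile the whole animal at 20x with 10 to 15% overlap, including brightfield, and stitch in Fiji. Image at least three animals per strain. Set exposure for each strain without saturating, and for dim ones try longer exposure or binning before more laser. Image N2 at matching settings, so students can recognize gut autofluorescence.

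Save raw files with their metadata, and export annotated copies with scale bars, anterior left and dorsal up. Keep a spreadsheet of strain, genotype, source, expected pattern, age, fixation, mounting, objective, laser power, exposure and filenames. Note whether each transgene is extrachromosomal, since those animals will be mosaic.

For practice specimens, heat-fix strains with markers anchored in the plasma or nuclear membrane. Actin markers can also work, but may dim. Rinse in S medium without levamisole, add about 1 ml of 95°C water, cool promptly (pilot a few seconds to a minute), and store in S medium with azide at 4°C for six months or so. This straightens worms and nearly eliminates gut autofluorescence at 488 and 561 nm, so it also gives useful extra images of dim membrane markers. Heat distorts the gut lumen and excretory canal, and spoils mitochondrial, nuclear interior, soluble and peripheral membrane markers.

Fix other bright strains in 4% formaldehyde in PBS for 15 to 30 minutes, wash, mount in aqueous antifade with a spacer, and seal. Stored dark at 4°C, they often last weeks and sometimes months. With either method, compare with the live images before making a batch. For mitochondrial and remaining dim strains, have students mount live worms, which is better training anyway. Freeze every strain as starved L1s and test a thaw, so you can always replace a specimen.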